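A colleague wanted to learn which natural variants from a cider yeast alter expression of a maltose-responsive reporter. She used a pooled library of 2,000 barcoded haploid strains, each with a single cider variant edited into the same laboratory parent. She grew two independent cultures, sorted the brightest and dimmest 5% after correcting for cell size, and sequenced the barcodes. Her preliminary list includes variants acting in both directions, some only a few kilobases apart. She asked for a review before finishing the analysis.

The design is sound, and she should finish the analysis with the pools she has.

Nearby variants with opposite effects would be a concern had she crossed the cider and laboratory strains. Most offspring of one meiosis would receive both variants or neither, and sorting would register little beyond their sum. The remedy there is to intercross twice without selection before sorting, which can expose more loci and resolve them better than additional sorts would. That benefit has been inconsistent across laboratories, so anyone relying on it should compare maps made with and without the added meioses.

Her strains, however, each contain a single edit. Two variants that are neighbors on the genome map never share a cell, so neither can conceal the other. Intercrossing would cost weeks and break the connection between barcodes and edits.

The remaining work is routine:

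1. Remove barcodes that are too rare for reliable counting, using a cutoff on total reads that ignores the direction of enrichment.
2. For each variant and culture, divide its count by the total for that pool, and take the log ratio of its bright frequency to its dim frequency. Add a small pseudocount to handle zeros.
3. Estimate background noise by scoring two pools sorted without regard to fluorescence in the same way, collecting them at matching cell numbers and read depth if she has none.
4. Choose a score threshold at which control hits divided by experimental hits gives an acceptable false discovery rate, such as 5%.
5. Keep variants that pass with the same sign in both cultures. Do not smooth along the chromosome, because each edit is a separate measurement and averaging could erase opposing neighbors.
6. Reconstruct the leading candidates, verify the edits, and measure them individually by cytometry.

Her report should state that these effects apply to single variants in the laboratory background.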